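An enzymologist would naturally assume that relatives of T7 RNA polymerase will like its mildly alkaline buffer. Some of these RNA-making enzymes peak sharply in mild acid, however, and get discarded as feeble. Conditions tailored to a familiar molecule can make a capable newcomer look poor.

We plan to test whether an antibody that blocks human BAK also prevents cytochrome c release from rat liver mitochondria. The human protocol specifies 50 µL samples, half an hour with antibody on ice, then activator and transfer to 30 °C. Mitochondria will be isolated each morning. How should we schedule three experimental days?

The timetable rests on a borrowed condition, which may penalise the newcomer.

| Polymerase screen | Antibody test |
|---|---|
| T7 enzyme | Human BAK |
| Related enzyme | Rat BAK |
| Alkaline buffer | Binding on ice |
| Useful enzyme discarded | Cross-reactivity missed |

An antibody effective against human BAK after cold incubation can miss mouse BAK, which it binds more slowly. For rat, this is only a suspicion. Unlike the buffer change, the remedy also depends on order, since released cytochrome c cannot be recalled.

Spend day one pre-incubating both species with 0.1 mg/mL antibody for 30 minutes, on ice and at 30 °C, before adding activator. Include warmed, activator-free controls and check binding by native gel shift. If cold is limiting, binding and inhibition should rise together. In that case, replicate with warm pre-incubation on days two and three.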